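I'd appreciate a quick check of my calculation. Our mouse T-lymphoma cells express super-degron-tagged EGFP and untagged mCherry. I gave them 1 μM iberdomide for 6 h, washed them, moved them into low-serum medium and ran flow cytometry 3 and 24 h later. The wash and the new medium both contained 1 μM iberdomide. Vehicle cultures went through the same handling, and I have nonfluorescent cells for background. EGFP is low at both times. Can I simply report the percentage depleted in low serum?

A high iberdomide dose causes trouble when the drug is withdrawn and the protein is expected to return. After 100 nM or more, tagged EGFP can rise at 3 h and sink again by 6 h, which is why recovery experiments start near 10 nM. Your wash and replacement medium both contained the full dose, however. Exposure never stopped, and you are measuring ordinary sustained depletion.

Go ahead with the standard calculation. Select mCherry-positive cells, take the geometric mean of each channel and work out (EGFP − background)/mCherry, using the nonfluorescent cells for background. Divide the treated ratio by the ratio for vehicle cells harvested at the same time in the same low-serum medium. That gives the fraction remaining, and the percentage depleted is 100 × (1 − fraction remaining).

Report the two times separately, with the variation among any replicates, and describe them as 9 h and 30 h of continuous treatment. A small residual signal is normal. Your question requires no change of dose or extra sampling.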